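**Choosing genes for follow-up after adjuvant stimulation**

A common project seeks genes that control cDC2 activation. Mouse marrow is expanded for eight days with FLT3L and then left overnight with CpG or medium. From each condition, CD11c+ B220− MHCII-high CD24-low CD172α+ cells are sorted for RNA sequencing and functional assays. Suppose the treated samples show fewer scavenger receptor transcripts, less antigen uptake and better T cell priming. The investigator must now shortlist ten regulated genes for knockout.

Establish which cells each sample contains before ranking any genes. Without stimulation, DC-lineage precursors may fill half this gate or more. They carry macrophage-like transcripts, ingest abundant antigen and prime inefficiently. Overnight CpG depletes them while increasing mature cDC2s, so all three observations could reflect changed composition. A bulk shortlist risks spending knockouts on precursor markers.

1. Repeat the cultures and add CD115, CX3CR1 and CD83 to the panel. Work on ice, since CD115 is labile.
2. Apply the original gate to live singlets, then plot CD115 against CX3CR1 using fluorescence-minus-one boundaries.
3. Collect double-negative cDC2s separately from double-positive precursors. This step matters most.
4. Divide the cDC2s into CD83− immature and CD83+ mature fractions. Selecting on CD83 negativity alone would enrich precursors.
5. Record subset frequencies in both conditions, and sequence the fractions separately.

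Choose candidates that change with treatment within a matched fraction, or with maturation among purified cDC2s. Published proportions should not be used to correct the existing data, because the estimate above rests on one laboratory's C57BL/6 cultures.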